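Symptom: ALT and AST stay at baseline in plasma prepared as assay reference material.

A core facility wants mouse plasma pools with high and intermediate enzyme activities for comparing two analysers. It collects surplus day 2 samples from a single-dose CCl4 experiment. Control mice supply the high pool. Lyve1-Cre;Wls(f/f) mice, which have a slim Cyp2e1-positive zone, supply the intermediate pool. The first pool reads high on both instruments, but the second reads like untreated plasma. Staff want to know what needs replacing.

Such readings arise when the donors were never detectably injured. Losing endothelial Wnt secretion before one CCl4 dose can leave ALT/AST normal, even though some hepatocytes still stain for the activating enzyme Cyp2e1. A smaller stained zone therefore need not yield intermediate values. The remaining cells may activate too little CCl4 to die, but this has not been tested.

Work through these checks before replacing anything.

1. Confirm that routine assay controls passed, and review dosing and storage records. High values in identically handled control mice argue against failed reagents or a bad CCl4 preparation.
2. Assay individual samples against vehicle-treated animals of the same genotype. Expect dosed and undosed Wls mutants to look alike.
3. Request liver histology, including F4/80 staining from days 3–5 if available. Intact architecture without a perivenous infiltrate supports protection. Absent glutamine synthetase does not demonstrate damage, because deletion alone causes it.
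4. If enzymes and histology agree, record the result as no detectable injury at the times sampled. Evidence for this protection comes from few mice, so a small pilot with an earlier bleed is needed to look for a brief rise.
5. Prepare the intermediate pool by mixing high and normal plasma, then measure its activity.

Assess any other donor line separately against identically dosed controls. Stellate cell Rspo3 deletion also narrows the Cyp2e1 zone but only reduces necrosis, while endothelial Rspo3 deletion leaves injury unchanged. Do not assume that Wls protection holds at other doses, during chronic exposure or with other toxicants.

Tell the supplying laboratory if its experiment concerns repair, which uninjured mice cannot reveal. It should use an inducible driver such as Cdh5-CreERT2, administer CCl4, and then give three daily tamoxifen doses. It will need identically treated Cre-only controls, both genotypes without CCl4, and comparable day 2 injury before interpreting recovery.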